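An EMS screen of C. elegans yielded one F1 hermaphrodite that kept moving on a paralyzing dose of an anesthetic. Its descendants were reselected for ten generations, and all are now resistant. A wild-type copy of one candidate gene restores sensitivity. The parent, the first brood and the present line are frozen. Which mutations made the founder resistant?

An F1 carries new mutations heterozygously, and two recessive loss-of-function alleles can jointly confer resistance. If one suffices when homozygous, selection fixes it and the other becomes dispensable. Selfing halves heterozygosity, so if that partner's homozygotes cannot reproduce, carriers fall to 2/(2^n + 1) of fertile animals after n generations, barring selection or linkage. Ten generations leave about 0.2%. Therefore, despite true breeding and rescue, sequence the first brood against the parent and keep heterozygous calls, including in essential genes. Such loss is little documented, so test rebuilt single and double heterozygotes.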